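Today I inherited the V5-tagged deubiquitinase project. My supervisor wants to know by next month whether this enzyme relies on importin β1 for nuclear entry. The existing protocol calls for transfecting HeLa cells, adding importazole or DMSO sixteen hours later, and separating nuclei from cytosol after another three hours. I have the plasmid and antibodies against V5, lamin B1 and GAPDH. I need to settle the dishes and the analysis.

My first instinct is to look for signal leaving the nuclear lane and appearing in the cytosolic lane. That assumes a fixed pool of enzyme, yet importazole can shrink the pool of a transiently expressed protein even this quickly. With a real block, I might lose about half the nuclear band and a little of the cytosolic band too. What counts is whether the nuclear loss outruns the overall loss. Lamin and GAPDH are too long-lived to be a dependable warning.

1. I will transfect parallel dishes with a non-nuclear V5 protein under the same promoter. Both constructs get drug and DMSO, in at least three independent experiments.

2. I will save whole lysate from every dish. The decline is documented for only a few proteins, and other labs' findings are mixed. These samples will tell me whether it happens here and whether the control follows my enzyme. If totals plunge, I will check viability and cut the dose or time.

3. I will probe both fractions for both markers to confirm purity, then calculate N as nuclear V5 over lamin and C as cytosolic V5 over GAPDH.

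4. I will take the control's nuclear signal as background and its cytosolic change as my estimate of the general drop.

5. Within each experiment, I will work out R = (N_drug/N_DMSO)/(C_drug/C_DMSO), which cancels a uniform fall. Keeping half the nuclear signal and four fifths of the cytosolic signal would give about 0.6. Keeping half of each would give one, pointing to abundance alone.

6. I will call import impaired only if R is repeatedly below one and the control lacks a similar nuclear decrease. If my enzyme's nuclear band is near background, I cannot trust R.

If the answer is yes, I will seek confirmation by co-immunoprecipitating importin β1 and imaging a mutant that binds it poorly.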